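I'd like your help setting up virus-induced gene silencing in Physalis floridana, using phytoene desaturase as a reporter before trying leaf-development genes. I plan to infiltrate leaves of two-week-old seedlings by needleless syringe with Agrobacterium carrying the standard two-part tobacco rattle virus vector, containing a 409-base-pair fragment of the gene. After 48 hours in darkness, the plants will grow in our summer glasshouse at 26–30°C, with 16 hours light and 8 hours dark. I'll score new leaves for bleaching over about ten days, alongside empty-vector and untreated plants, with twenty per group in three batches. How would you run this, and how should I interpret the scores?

Let's follow what must happen before a leaf turns white. Agrobacterium has to deliver both vector parts, the virus has to reach the shoot tip, and silenced leaves have to grow out. Our glasshouse works against the first two steps. DNA transfer works best near 20–22°C and falls sharply around 28–30°C, while tobacco rattle virus generally accumulates and silences better in cool plants. At 26–30°C we never reach the favourable range, and dark covers could add heat. All three batches would share that handicap.

Timing adds a smaller risk. Bleaching can begin at roughly seven to ten days, but often needs two to three weeks to develop fully, so we could miss slow responders.

As planned, we should expect weak, patchy or absent bleaching, which would say little about the fragment or the species. Let's move to a chamber at 20–22°C from infiltration onwards, keeping your dark period and lighting. We mix the two cultures equally, at an OD600 of about 1 in acetosyringone buffer, and score new leaves twice weekly for four weeks, recording the fraction of plants bleached and the area affected. White new growth with green controls indicates silencing, which we confirm by RT-qPCR using primers outside the insert. If plants stay green, testing upper leaves for viral RNA and the retained insert separates failed delivery or spread from poor silencing. Once most plants bleach reliably, we can try the developmental genes, judging leaf shape against empty-vector plants.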